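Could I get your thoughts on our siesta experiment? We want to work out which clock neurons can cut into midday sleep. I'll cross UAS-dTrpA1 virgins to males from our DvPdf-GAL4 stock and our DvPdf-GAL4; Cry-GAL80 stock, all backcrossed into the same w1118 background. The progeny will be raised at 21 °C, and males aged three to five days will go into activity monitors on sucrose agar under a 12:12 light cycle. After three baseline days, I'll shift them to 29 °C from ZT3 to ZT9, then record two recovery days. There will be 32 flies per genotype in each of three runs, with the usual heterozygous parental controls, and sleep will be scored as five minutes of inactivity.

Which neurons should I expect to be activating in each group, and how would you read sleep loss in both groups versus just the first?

With DvPdf-GAL4 alone, you should activate the PDF-positive small and large LNvs, the fifth s-LNv, and about four LNds per hemisphere. Cry-GAL80 should remove the LNvs, the fifth s-LNv and the CRY-positive LNd, leaving roughly three CRY-negative LNds. I am more confident of the first pattern than the second.

Heat itself changes the siesta, but your parental controls get the same shift, and the high midday sleep of males leaves plenty of room for a decrease. Rearing at 21 °C should keep dTrpA1 largely closed, and the baseline days would expose appreciable leak. Six hours of activation could build enough sleep pressure to blunt the effect late on, but your recordings will show that time course.

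The harder issue is that GAL80 works by binding GAL4, so the subtraction depends on their relative amounts in each cell. Your progeny carry one copy of each, and DvPdf drives strongly in the LNvs. If some GAL4 remains free, even modest dTrpA1 expression could fire those arousal-promoting cells over six hours. Both groups would then lose sleep, and you would credit the wrong neurons. Suppression may well be complete, but no parental control tests it. In the other direction, Cry-GAL80 could reach LNds with little detectable CRY, leaving you almost nothing to activate.

Run the experiment as designed, and also cross both stocks to UAS-GFP, rear the males identically, and stain about ten brains each for GFP, PDF and PER. If only the expected LNds remain among the clock cells, sleep loss in both groups, relative to their parents, suggests that those cells are sufficient, without excluding a contribution from the others. Loss in just the first group means the effect needs cells that Cry-GAL80 removes, though it cannot distinguish the PDF neurons from the CRY-positive evening cells.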